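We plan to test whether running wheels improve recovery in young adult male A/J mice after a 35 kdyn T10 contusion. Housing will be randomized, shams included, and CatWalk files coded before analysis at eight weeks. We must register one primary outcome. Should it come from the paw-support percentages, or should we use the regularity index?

The usual concern in an exercise trial is a scorer who knows the groups, but your coded files take care of that. I'd look instead at the assumption that healthy members of your chosen stock perform normally. Old laboratory lines harbor incidental defects, and these can set the limit on a measurement that seems to be testing something else. The yeast X-33, sold as wild type, makes histidine poorly, so without a supplement its growth may report that defect more than the quality of its carbon source.

For you, the limit is the strain's step order. A/J mice with intact cords have a regularity index of only about 50%, along with abnormal print positions. Mild contusion changes neither much, probably because both start out poor. Even complete repair could therefore leave regularity flat, and you might discard a useful therapy.

Take paw support, where this strain's lasting deficit appears. Register girdle support, the share of analyzed time on only the front pair or only the hind pair, and list four-paw support as secondary. Whether exercise shifts them is unknown, so first confirm the sham–injury gap in a pilot, then look for movement toward sham values. Average at least three uninterrupted crossings, test two-sided, and check for speed effects, since runners may cross faster.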